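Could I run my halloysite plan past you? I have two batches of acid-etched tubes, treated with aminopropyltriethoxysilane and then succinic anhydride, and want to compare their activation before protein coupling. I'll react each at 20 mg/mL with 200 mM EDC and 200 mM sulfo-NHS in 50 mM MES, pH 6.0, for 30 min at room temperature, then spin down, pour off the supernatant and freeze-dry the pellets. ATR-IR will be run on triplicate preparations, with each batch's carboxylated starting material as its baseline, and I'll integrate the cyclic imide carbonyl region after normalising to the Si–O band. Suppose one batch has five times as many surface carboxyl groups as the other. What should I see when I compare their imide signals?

The imide region responds to succinimide carbonyls whether or not they are attached to the clay. Free sulfo-NHS contains the same ring as the active ester and absorbs in an overlapping region, roughly 1700 to 1780 cm⁻¹. The procedure includes no wash, so freeze-drying deposits all the sulfo-NHS in the pellet's retained liquid onto the tubes.

A packed halloysite pellet plausibly holds 1 to 3 mL of liquid per gram, between the tubes and inside them. At 200 mM, that leaves roughly 0.2 to 0.6 mmol of sulfo-NHS per gram before any adsorption. Surface carboxyls might amount to roughly 0.05 to 0.3 mmol per gram, with only a fraction surviving as active ester. Residual reagent should therefore match or exceed the ester, and even clay without carboxyls would show strong imide bands.

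Subtracting the starting material cannot correct this, because it never met the reagents. Normalising to Si–O cannot either, and dried sulfonates from MES and sulfo-NHS also absorb near that band.

Both batches should thus show substantial imide signals, with a ratio far below five and possibly near one, depending largely on pellet drainage. To compare activation, wash the pellets quickly several times in cold, dilute MES, then briefly in cold water, and dry promptly. Process a control containing sulfo-NHS without EDC for each batch to confirm removal. The ester band near 1810 to 1820 cm⁻¹, though weak, is the more specific marker.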